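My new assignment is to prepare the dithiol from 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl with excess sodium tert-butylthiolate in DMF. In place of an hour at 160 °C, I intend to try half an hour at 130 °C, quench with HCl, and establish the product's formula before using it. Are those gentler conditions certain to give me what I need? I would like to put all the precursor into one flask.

No, I can't count on them. At 160 °C for an hour, this substrate gives up one sulfur and closes to 2,8-bis(corannulyl)dibenzothiophene in roughly 60% yield. Less heat or less time is the sensible first move, but neither is established as a way to keep that sulfur. I might also leave methyl groups in place.

The formula check is therefore the part of my plan that protects me. I'll take a quenched sample for high-resolution MALDI and compare it with the precursor's mass, M. I want M − 28.031 for the dithiol, although M − 30.047, the disulfide, would also mean that both sulfurs survived. M − 62.019 points to the dibenzothiophene. I'll run NMR on the isolated compound too, so that I don't assign a fragment as the product. Simply watching SMe vanish would not do, because it vanishes in all three cases.

I'll use a few milligrams at 130 °C and keep the rest in its vial until I have conditions that give a confirmed two-sulfur product.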